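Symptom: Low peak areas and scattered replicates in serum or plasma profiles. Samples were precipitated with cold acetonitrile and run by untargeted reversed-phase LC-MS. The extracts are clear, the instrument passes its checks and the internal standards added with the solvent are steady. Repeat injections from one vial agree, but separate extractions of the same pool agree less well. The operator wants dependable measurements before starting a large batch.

Many hydrophobic metabolites in blood travel bound to proteins, and precipitation throws those proteins away. Some of the bound material probably goes too, although this mechanism is not established. Steady standards do not exclude it, because they had no time to equilibrate with the carriers.

Remedy: Return to unextracted sample and make it 1% (v/v) in formic acid before precipitation.

1. Divide the sample volume by (stock percentage − 1) to find the acid volume. For 72 µL, use 8 µL of 10% aqueous formic acid.
2. Add the acid, vortex for 30 seconds and keep on ice. Allow the same short exposure for all samples, blanks and pooled controls.
3. Pipette in 320 µL of cold acetonitrile and vortex for 30 seconds.
4. After chilling for 30 minutes, centrifuge at 4 °C and 16,000 × g for 15 minutes. Draw off the supernatant.

Shortcuts: Spiking acid into existing extracts will not bring the signal back, nor will an acidic mobile phase. A customary 0.1% in the sample is too little, while going from 1% to 5% offers no extra benefit. Acidified acetonitrile does work, but slightly less reproducibly.

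Confirmation: The remedy rests on one laboratory's experience, so verify it locally. Prepare at least five extracts of a pool by each route and acquire both polarities. Work out each feature's coefficient of variation as 100 × standard deviation / mean. Switch if signals are stronger, more features come under 30% and 5%, and the analytes you care about are retained. Look for intensity gains in both modes and closer replicates mostly in positive mode. A slightly shorter feature list is no sign of failure.

Cautions: Glycine, phenylalanine, tryptophan and glutamine may read lower. Very polar or acid-labile targets, lipidomics, other solvents and other matrices need their own validation. If you switch, re-extract any study samples already processed.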